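Staining for βIII-tubulin is meant to show how much axon has regrown from a piece of retina. But after a loss of blood supply, more support cells crawl out, and some carry that protein too. Measure the stained area and you credit them to regeneration.

Now take PCR primers meant to detect one genus of diatoms. In Arctic water they also amplify a cold-loving outsider, which can fake an ecological gradient. In both cases, a trusted label meets an unexpected population, and meets it unequally across samples.

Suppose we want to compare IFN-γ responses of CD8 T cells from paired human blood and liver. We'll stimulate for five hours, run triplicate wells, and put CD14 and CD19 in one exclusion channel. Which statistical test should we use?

Before choosing, ask whether our labels mean the same thing in both samples. CD14 is our tubulin, and liver is our Arctic water. There, some true CD8 T cells apparently pick up CD14 from myeloid neighbours, and they are especially strong cytokine producers. Because our label discards cells, we would undercount, lowering the liver response by a different amount in each donor while barely touching blood.

So move CD14 to a separate channel, and let scatter, strict singlets and CD3 remove the monocytes. Labs find differing numbers of these T cells, so measure your own fraction in a freshly stained aliquot. Report both subsets, average the triplicates, and run a paired test across donors on the total CD8 response.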